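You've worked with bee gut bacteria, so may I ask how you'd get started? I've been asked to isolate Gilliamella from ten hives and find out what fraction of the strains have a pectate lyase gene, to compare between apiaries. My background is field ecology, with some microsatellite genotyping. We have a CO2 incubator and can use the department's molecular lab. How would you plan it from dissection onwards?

I haven't done bench work myself, but I'd culture first, confirm identity, then screen by PCR and verify the positives. Pilot one hive, then aim for five workers of similar age per hive and two or three isolates per bee.

Chill the bees, pull out the guts with sterile forceps, and crush each ileum, where Gilliamella is abundant, in 200 µL of PBS. Plate tenfold dilutions on heart infusion agar with 5% sheep blood for two to three days at 35°C in 5% CO2. If recovery is poor, try an anaerobic jar. Restreak small colonies twice and freeze them in 20% glycerol at -80°C.

Identify isolates by Sanger sequencing of 16S, picking extras because Snodgrassella and others grow too. Then screen for pectate lyase using published primers checked against several Gilliamella genomes, with a known positive and a water blank. It is much like microsatellite PCR, scored on agarose. Sequence a few products to confirm the target.

Even after restreaking, trace DNA can give a band with the right sequence and may inflate your fraction. Check positives by qPCR against a single-copy gene, alongside a genome-verified carrier. Count those with roughly one or more copies per genome, treat signals around a thousandfold lower or less as traces, and retest intermediates from several colonies.

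Divergent genes can give false negatives, so sequence the genomes of a few negative isolates. If affordable, sequencing every isolate is better, as it replaces the qPCR and settles species, gene content and duplicate strains together.

Compare apiaries with a binomial mixed model, with bee nested within hive. Hives are your real replicates, so ten will reveal only large differences.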